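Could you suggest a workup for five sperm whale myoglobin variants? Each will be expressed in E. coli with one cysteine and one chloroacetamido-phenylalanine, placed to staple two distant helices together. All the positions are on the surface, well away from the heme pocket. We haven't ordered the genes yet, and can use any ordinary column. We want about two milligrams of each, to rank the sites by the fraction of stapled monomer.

The usual fear with a bulky new residue is that it will displace the heme, but your surface positions make that unlikely. I would think more about the fact that your protein is reactive from the moment it is made, and will be judged only after purification. A group meant to join two parts of one molecule can also join two molecules, so anything attached or done to it before it closes may affect the score.

Here that group is the chloroacetamide, and the obvious attachment is a C-terminal His tag to exclude amber-truncated chains. In myoglobin, tagging and nickel purification can give variable amounts of dimers and oligomers even at good sites. Nobody knows why, and the evidence is limited, but you could end up ranking your best position last.

So order the genes without a tag, since cleaving one off may come too late. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, load the clarified lysate onto SP Sepharose, and elute with a gradient to 500 mM NaCl over 60 minutes at 1 mL/min. Check the fractions for truncated chains before pooling. Concentrate with a 10 kDa filter and incubate overnight near pH 8.5 to encourage the remaining staples to close. Only then rank the sites, by running SDS-PAGE beside the unstapled parent and measuring the share of each lane in the faster, stapled band.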